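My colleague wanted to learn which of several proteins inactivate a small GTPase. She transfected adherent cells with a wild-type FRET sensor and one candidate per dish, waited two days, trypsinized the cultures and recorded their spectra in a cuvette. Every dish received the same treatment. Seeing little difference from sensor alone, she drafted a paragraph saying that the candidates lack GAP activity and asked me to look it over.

The paragraph is premature, because nothing shows that the sensor was still on when she read it. Trypsinization alone can take a wild-type sensor from almost full activity to baseline, where a real GAP has no further effect. Treating all dishes alike does not recover the lost signal, and ice cannot be assumed to protect it. This behavior is known for overexpressed TC10 sensor in HEK293T cells, so she needs to check her own system.

She should read sensor alone and its active and inactive mutants, both attached and detached. For each preparation, she should take the blank-subtracted acceptor/donor ratio R and calculate (R − R_inactive)/(R_active − R_inactive). A value near zero in suspension would make her negatives uninformative.

If attached cells score high, she should retest the candidates on their growth surface, by plate reader or microscope, in at least three independent transfections. A known GAP must lower the ratio before any negative counts. Suspensions with a low baseline would still serve her well for detecting activation by GEFs.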